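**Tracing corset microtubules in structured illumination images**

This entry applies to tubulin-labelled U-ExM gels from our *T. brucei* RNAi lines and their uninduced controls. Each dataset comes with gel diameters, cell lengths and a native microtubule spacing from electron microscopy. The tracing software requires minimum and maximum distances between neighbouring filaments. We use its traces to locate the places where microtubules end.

None of those records measures the expanded corset itself.

1. Fourier-transform about ten flat patches per condition, searching 0.8–2 times native spacing × gel factor. Structures expand unequally, so expect roughly 300 nm even when a 4.7-fold gel and cell lengths suggest 235 nm.
2. Reconstruct each patch with and without its dominant band, because the correct band carries the stripes.
3. Set the tracer's limits around the measured mean, spanning the patch variation. Calculated limits could reject true neighbours.
4. Log period/native spacing beside the gel factor, since neither substitutes for the other.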